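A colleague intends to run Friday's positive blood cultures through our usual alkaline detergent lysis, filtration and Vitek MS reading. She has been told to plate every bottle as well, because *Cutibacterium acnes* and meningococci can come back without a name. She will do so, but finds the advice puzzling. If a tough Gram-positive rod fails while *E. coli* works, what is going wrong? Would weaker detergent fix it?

The cause is unsettled. The buffer may lyse these bacteria, too few cells may reach the spot, or intact *C. acnes* may resist extraction. Weaker detergent helps only in the first case.

This preparation identifies most species but misses *C. acnes* and, in seeded bottles, often meningococci. Colonies of both identify. Results differ between labs, so she should compare both routes using seeded bottles containing blood, relying on colonies wherever only they work. On Friday she should plate untreated broth, anaerobically too, handle suspected meningococci in a biosafety cabinet, and resolve blanks from colonies.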